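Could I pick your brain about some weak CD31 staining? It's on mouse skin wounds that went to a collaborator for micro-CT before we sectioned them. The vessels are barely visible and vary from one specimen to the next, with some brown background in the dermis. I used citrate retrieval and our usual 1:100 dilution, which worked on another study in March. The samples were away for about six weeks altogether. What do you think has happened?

My best bet is overfixation, if they spent those six weeks in formalin. CD31 is sensitive to it, and different fixation times would explain the variation. Ask your collaborator what each specimen was stored in, whether it was stained, and whether it could have dried out. Iodine or phosphotungstic acid can interfere with staining, and drying gives patchy signal and background. The X-ray dose is an unlikely culprit.

Run a freshly cut March section alongside two wounds, comparing citrate with Tris-EDTA at pH 9 for 20 to 30 minutes at about 97 °C. Try 1:100 and 1:50 overnight at 4 °C with polymer detection, and include a no-primary control. Use charged, well-baked slides, because skin lifts at high pH.

If March is weak too, suspect the antibody or detection reagents. If only the wounds are weak and pH 9 helps, fixation is the likely cause. Brown without primary points to endogenous peroxidase, biotin or secondary binding, so block with 3% hydrogen peroxide for ten minutes and use a mouse-adsorbed secondary. If iodine was used, treat dewaxed sections with 5% sodium thiosulphate for five minutes and wash before retrieval.

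Should CD31 stay poor, try endomucin or ERG rather than counting vessels from uneven staining. For future batches, fix for 24 hours and ship in 70% ethanol.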